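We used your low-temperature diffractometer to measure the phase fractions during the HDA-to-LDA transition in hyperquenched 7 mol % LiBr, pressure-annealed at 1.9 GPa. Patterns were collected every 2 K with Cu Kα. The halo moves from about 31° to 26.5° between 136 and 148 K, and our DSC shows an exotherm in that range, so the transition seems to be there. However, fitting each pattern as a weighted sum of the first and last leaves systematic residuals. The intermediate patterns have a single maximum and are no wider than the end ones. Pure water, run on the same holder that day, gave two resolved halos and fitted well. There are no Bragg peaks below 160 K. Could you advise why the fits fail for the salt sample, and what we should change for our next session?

The fits most likely fail because your salt glass relaxes continuously, with no HDA to LDA transition. A salt-rich glass sheds its densification as it becomes mobile near 140 K, giving much the same exotherm and halo shift. A weighted sum assumes two coexisting states, which would give a broadened or split halo, as your water did. That control also makes an instrument problem unlikely. Report halo position and width against temperature instead of phase fractions, and avoid calling the product LDA. Broad salt halos could still hide some coexistence.

For the next session:

- Run the DSC first, at 30 K/min. Heat just past the exotherm, anneal at 128 K for 30 minutes, cool and rescan. The same large glass transition in both scans, like a concentrated solution's, supports relaxation. A separate, lower one in the first scan supports HDA to LDA. This may not hold for every salt or preparation, so check that the diffraction agrees.
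- Hold at about 139, 142 and 145 K, collecting repeated short patterns. A single drifting halo supports continuous change, while one halo growing at another's expense indicates coexistence.
- Quench a halfway sample to about 90 K and count for longer to reveal any shoulder.
- Collect an empty-holder background and extend to about 55° to follow the second maximum.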